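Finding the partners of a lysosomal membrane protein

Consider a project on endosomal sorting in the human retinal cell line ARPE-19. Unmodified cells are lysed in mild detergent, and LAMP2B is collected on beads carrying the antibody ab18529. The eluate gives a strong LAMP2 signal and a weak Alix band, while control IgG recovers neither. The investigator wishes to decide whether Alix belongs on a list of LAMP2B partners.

Alix is a known associate of LAMP2A, an isoform that ab18529 can capture in substantial amounts. The weak band may therefore come from LAMP2A, which an IgG control cannot reveal. Evidence for this cross-reaction is limited, so test your own eluate by blotting with anti-LAMP2A ab18528. If it is positive, knock out LAMP2A alone by targeting exon 9A, confirm that LAMP2B and Alix remain in the input, and precipitate again. List Alix only if its recovery survives the loss of LAMP2A and is abolished by the loss of LAMP2B.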